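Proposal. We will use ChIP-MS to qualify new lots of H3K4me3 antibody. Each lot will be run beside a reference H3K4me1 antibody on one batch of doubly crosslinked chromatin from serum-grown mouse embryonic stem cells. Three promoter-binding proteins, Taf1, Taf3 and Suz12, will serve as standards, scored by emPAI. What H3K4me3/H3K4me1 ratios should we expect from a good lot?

Review. The test presumes that every member of a class shows its textbook signature. Members in an unusual state may not, and get counted as something else. Mouse T cells displaying little of their receptor, for example, are mistaken for innate lymphoid cells, with which they share a lineage reporter.

Repressed promoters are the atypical members here, with broad surroundings that carry similarly little of both marks. The Taf proteins concentrate at active promoters and should clearly favour H3K4me3. Suz12 spreads through the repressed regions with PRC2, and could lead you to reject a perfectly good lot.

Recovery follows the marks throughout the occupied chromatin, so having peaks at promoters doesn't guarantee a high ratio. Expect Suz12 near one and, as is characteristic of PRC2 in this system, slightly below. Please flag all PRC1 and PRC2 subunits as unsuitable promoter standards, remove Suz12 from the acceptance criteria, and judge lots on the Taf proteins, requiring at least fivefold recovery over a control pulldown.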